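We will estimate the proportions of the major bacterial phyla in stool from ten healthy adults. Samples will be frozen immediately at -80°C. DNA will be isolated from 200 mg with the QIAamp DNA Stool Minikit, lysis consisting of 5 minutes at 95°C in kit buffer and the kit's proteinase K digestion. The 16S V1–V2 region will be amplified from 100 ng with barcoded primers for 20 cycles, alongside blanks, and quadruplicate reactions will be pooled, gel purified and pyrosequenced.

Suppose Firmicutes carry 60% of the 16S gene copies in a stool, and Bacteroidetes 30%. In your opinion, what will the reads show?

The reads will probably show Firmicutes well below their true 60% and Bacteroidetes above 30%, possibly with the order of the two reversed.

The reason is that the protocol has no mechanical lysis. Bacteroidetes are Gram-negative and open readily with heat, detergent and proteinase K. Most gut Firmicutes have thick peptidoglycan walls, which proteinase K does little to break down. Five minutes at 95°C helps, but tough cells, including many ruminococci, can remain intact and be discarded with the stool debris.

Would the loss be large enough to matter? If all groups released DNA equally poorly, the proportions would survive, but here the loss falls mainly on one of the two phyla being compared. As a rough illustration, recovering Firmicutes at half the efficiency of everything else turns 60:30:10 into 30:30:10, so each major phylum reads as about 43%. At one-third efficiency, Firmicutes read as 33% and Bacteroidetes as 50%. The actual factor will depend on the species each donor carries, so no single correction can be applied afterwards.

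Immediate freezing, limited cycling and pooled reactions are all sound, but none restores DNA that was never extracted. The blanks cannot reveal the loss, and replicates could agree closely while sharing it. Large differences between donors should still be visible, but the stated aim is to estimate the proportions themselves.

I would add bead beating with 0.1 mm zirconia or glass beads before the heat step, and carry a whole-cell mock community of known composition through the procedure. Extracting a few stools with and without beads would show the size of the effect in these samples. As written, the protocol could make a Firmicutes-dominated stool look rich in Bacteroidetes.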